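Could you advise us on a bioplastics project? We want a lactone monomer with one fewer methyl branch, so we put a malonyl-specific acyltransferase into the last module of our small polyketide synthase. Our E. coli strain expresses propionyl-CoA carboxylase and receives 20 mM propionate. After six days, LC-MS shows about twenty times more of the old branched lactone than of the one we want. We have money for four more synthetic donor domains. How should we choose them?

Hold the order, and retest your present domain with more malonyl-CoA available. Propionate boosts methylmalonyl-CoA, whereas malonyl-CoA is tightly regulated, spent on fatty acids and depleted in stationary phase. Even a good malonyl domain can therefore make mostly branched lactone, and four replacements would face the same shortage.

Integrate Rhizobium trifolii matC and matB at a neutral site under lacUV5. They encode a malonate importer and a malonyl-CoA ligase, without which malonate does little. Grow this strain and its parent in rich defined medium to OD600 0.6, cool to 18 °C, and add 0.1 mM IPTG and 20 mM propionate. Give half of each strain's flasks 20 mM neutralized sodium malonate, and harvest after six days.

Measure both titres and their molar ratio, checking that the desired lactone itself increases and that this requires both genes and feed. The ratio can move a hundredfold or more, although evidence across domains is thin and titres may stay low. If it hardly changes, confirm by LC-MS that malonyl-CoA rose before buying anything.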